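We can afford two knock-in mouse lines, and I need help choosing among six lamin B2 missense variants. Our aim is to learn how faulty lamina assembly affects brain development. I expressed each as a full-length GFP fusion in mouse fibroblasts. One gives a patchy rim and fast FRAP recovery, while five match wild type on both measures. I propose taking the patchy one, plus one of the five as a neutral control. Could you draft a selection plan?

Your choice of control depends on those five being neutral, which is not yet established. Lamin B2's farnesyl anchor could keep a poorly assembling variant at the envelope and restrict its movement, making both readouts look normal. Settle that before ordering mice.

1. Build wild type and all six variants with intact CaaX and with its cysteine changed to serine, giving fourteen constructs. This is the essential step.
2. Express them at similar levels in the same fibroblasts. Always compare within a background, because losing the anchor weakens even wild-type rim targeting.
3. Score localization in about 200 cells per construct at 24 and 48 hours, and compare FRAP in matching compartments.
4. Check the finalists' purified proteins by sedimentation against wild type and a nonpolymerizing mutant, remembering that aggregates also pellet.

Choose a control that matches wild type throughout. A variant that fails only without farnesylation is a possible compensated mutant and a poor control. The evidence for masking comes from a fly lamin, so this panel is your check on whether it applies to B2.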